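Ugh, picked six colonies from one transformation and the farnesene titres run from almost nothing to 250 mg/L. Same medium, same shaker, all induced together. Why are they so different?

Most likely your low producers have lost or mutated part of the pathway. Leaky expression is a burden and intermediates such as HMG-CoA and FPP are toxic, so broken variants can take over before you even induce. The 250 mg/L clone is probably closest to what the intact construct does. Freeze it now, from uninduced culture.

The other candidates are a mixed plasmid prep, especially if you transformed an assembly reaction directly, and starters of different ages or densities, which would leave flasks at different growth stages despite simultaneous induction.

To separate these, rerun the best and worst clones in triplicate from fresh starters, inducing each at an OD600 of about 0.6 to 0.8. If the gap closes, it was culture history or sampling. If it holds, send both clones' plasmids and the original prep for whole-plasmid sequencing. Defects shared with the prep mean you need a clean, verified one, while new deletions or insertions indicate instability. Poor producers that grow fastest also suggest escape.

Next time, use fresh transformants, keep plates and starters at 30 °C with all antibiotics, and add 0.5 to 1% glucose to those stages if your promoters are lac-based. Pick small and medium colonies too, since the biggest are often non-producers. If the spread persists, move the pathway to a lower-copy vector or tighter promoter in a recA-deficient host.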